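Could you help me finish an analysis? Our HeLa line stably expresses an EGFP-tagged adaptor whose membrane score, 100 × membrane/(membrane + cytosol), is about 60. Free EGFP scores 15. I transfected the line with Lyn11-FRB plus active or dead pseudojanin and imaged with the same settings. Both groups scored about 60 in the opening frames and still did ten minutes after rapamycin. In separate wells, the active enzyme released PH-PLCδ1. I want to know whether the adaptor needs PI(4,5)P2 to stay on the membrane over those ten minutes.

The standard active-versus-dead analysis suits your data. It can mislead when the Lyn11-FRB anchor lowers a protein's localization beforehand, because both groups share that loss and normalization conceals it. Your adaptor, however, scores about 60 with or without the system, far above free EGFP. Its usual membrane pool was available for release, so go ahead as follows.

1. Select cells by the same criteria in both groups. They should express the enzyme, remain in focus and show its recruitment after rapamycin.

2. Subtract background and measure mean membrane and cytosolic intensity in every frame. Follow the cell outline if it moves, and calculate your score as before.

3. Divide each cell's scores by its average before rapamycin and multiply by 100. This removes differences in starting level between cells.

4. Plot the active and dead groups together. The dead enzyme accounts for rapamycin addition, recruitment of a bulky protein and repeated imaging. Complete release would bring the trace to 100 × 15/60, or 25%, so you have ample room to see a response.

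5. Process the PH-PLCδ1 wells identically and show them alongside, to document when the lipid fell.

6. Average the cells within each independent transfection, then report the difference between active and dead enzyme at ten minutes with a confidence interval. The interval tells readers how much release you can exclude.

If that interval is narrow and centered near zero, write that the adaptor remains at the plasma membrane during ten minutes of acute PI(4,5)P2 depletion. Keep the time span in the sentence, since you measured retention of protein already in place. How newly made adaptor first reaches the membrane is a separate matter, and the movies you have are sufficient for the question you asked.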